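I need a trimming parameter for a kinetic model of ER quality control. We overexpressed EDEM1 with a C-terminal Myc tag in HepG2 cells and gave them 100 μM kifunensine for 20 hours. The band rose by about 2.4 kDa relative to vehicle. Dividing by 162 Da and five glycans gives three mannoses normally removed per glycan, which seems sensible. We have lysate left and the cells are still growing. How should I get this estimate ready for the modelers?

Hold the number until you know how much of that 2.4 kDa is glycan. Your division assumes all of it is, yet prolonged kifunensine can leave EDEM1 migrating more slowly even after deglycosylation. EDEM1 loses its signal sequence slowly, and keeping it would add roughly 2–4 kDa. You could therefore get a sensible answer of three with far less mannose involved.

First, make the measurement that decides the parameter. Denature vehicle and treated lysates, split each, and add PNGase F to one half. Load all four on one gel with the digested pair side by side. Your C-terminal tag will detect cleaved and uncleaved forms. Check that digestion is complete, with no intermediates or further drop on longer incubation.

Second, measure the treated-minus-vehicle gap in each pair, in daltons, and calculate:

Mannoses per glycan ≈ (undigested gap − digested gap) / (162 × 5)

If the digested bands align, your estimate stands. Every 0.8 kDa that survives takes about one mannose per glycan off it. Supply a range, since gel masses are approximate.

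Third, investigate any surviving gap, because the model might need a membrane-bound pool. Keep microsomes on ice for 30 minutes in 0.1 M sodium carbonate, pH 11.5, and ultracentrifuge through a sucrose cushion. With calreticulin released and calnexin pelleted, a retained anchor should raise the fraction of EDEM1 in the treated pellet. Aggregates sediment too, so test solubility in 1% Triton X-100 separately. Then look for the signal sequence directly by N-terminal mass spectrometry.

Until that is done, tell the modelers that delayed cleavage is only a hypothesis. Another modification is possible, and support for the persistent shift is qualitative and confined to overexpressed protein at long, high doses. There is no standard correction to borrow, so use your own gaps.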